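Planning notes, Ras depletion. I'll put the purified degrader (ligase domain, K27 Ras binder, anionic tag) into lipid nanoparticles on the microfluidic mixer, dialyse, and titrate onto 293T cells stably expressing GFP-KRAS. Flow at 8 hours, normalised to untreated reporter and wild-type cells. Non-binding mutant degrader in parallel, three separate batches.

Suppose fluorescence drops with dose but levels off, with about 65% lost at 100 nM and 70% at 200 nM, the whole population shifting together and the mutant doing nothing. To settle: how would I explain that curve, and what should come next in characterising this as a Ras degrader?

The curve depends first on how much degrader reaches the cytosol. Some protein escapes encapsulation, some is lost or inactivated during mixing and dialysis, and most of what cells take up probably stays in endosomes. The remainder can also ubiquitinate itself. Doubling the applied dose therefore need not double the active concentration, although the uniform shift shows that untouched cells are not responsible for the plateau.

GFP-KRAS, meanwhile, is continually made, matures and moves to membranes. K27 prefers GDP-bound Ras, so the GTP-bound fraction is temporarily sheltered. Once ubiquitinated, the fusion should be destroyed, though any released GFP would still fluoresce and understate Ras loss. Simple relocation would barely change whole-cell fluorescence, and autofluorescence is already accounted for by the wild-type cells. The inactive mutant argues against particle toxicity or general suppression of translation.

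Could the reporter be an unusually easy substrate? GFP adds lysines, and artificial expression changes the ratio of target to degrader. To overturn the interpretation, however, ubiquitination would have to depend almost entirely on the tag. K27 recognises Ras itself, which has its own exposed lysines, and overexpression tends to make depletion harder. Different potency against native Ras is plausible, but complete resistance is unlikely.

The likeliest explanation is binding-dependent degradation throughout the population, levelling off as delivery saturates and removal approaches a balance with resynthesis. At steady state, 30% remaining would imply roughly threefold faster turnover, although eight hours may be too early for that balance. Next should come a time course over about 2 to 48 hours, a catalytically dead ligase control and proteasome inhibitor rescue. Immunoblots should then measure endogenous KRAS, HRAS and NRAS, which are expected to fall, and reveal any free GFP. Proteomics for selectivity, followed by phospho-ERK and growth in Ras-dependent cells, would complete the picture, with the dead ligase separating degradation from inhibition by K27 alone.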